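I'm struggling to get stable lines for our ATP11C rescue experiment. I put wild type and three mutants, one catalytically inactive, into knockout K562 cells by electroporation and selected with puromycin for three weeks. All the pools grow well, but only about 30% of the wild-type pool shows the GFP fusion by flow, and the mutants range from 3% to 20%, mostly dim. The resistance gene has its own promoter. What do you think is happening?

Most likely, you are selecting for puromycin resistance without selecting for ATP11C. With separate promoters, cells can keep the resistance gene while the long ATP11C cassette is broken during integration or silenced. Any cost of expression then lets those cells take over, and 30% positive is unremarkable for this design.

The dim mutants may also fold poorly or pair badly with CDC50A, leading to ER retention and degradation. That can happen with phosphorylation-site mutants, so the DGET E-to-Q substitution may be a better inactive control. Endogenous CDC50A could also be limiting. With one pool each, though, some of the spread may be chance.

To separate these, electroporate the constructs side by side with a red transfection marker, with and without CDC50A, and check flow and confocal images at 24 to 48 hours. Similar expression across constructs points to integration or silencing in your pools. Mutants that are already dim and stuck in the ER suggest a folding or assembly problem, while improvement with CDC50A means you should co-express it in every line.

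Meanwhile, sort the pools you have, since even 3% is plenty. Collect 50,000 to 100,000 cells from each using the same GFP gate, with untransfected knockout cells defining background. Expand, freeze early, and recheck after two weeks, sorting again if needed.

If expression drifts, rebuild with ATP11C-GFP linked to puromycin resistance through an IRES, driven by EF1α or CAG. I'd use piggyBac or Sleeping Beauty, which handle large inserts and suit your electroporation setup. Start selection after 48 hours, usually at 1 to 2 µg/mL for about a week. If positive cells still decline, use a doxycycline-inducible version.

You may get an answer from the current pools by comparing cells at matched GFP, with the negative cells as an internal control. NBD-PS overlaps with GFP, however, so that uptake assay needs spectral unmixing or preferably a red tag. Confirm that each mutant reaches the plasma membrane before interpreting failed rescue as a transport defect.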